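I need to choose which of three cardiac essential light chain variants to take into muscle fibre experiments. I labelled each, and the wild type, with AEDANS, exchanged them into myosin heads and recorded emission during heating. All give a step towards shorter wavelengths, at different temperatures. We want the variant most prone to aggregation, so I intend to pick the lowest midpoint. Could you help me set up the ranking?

That ranking could select the variant that leaves the heavy chain most readily, even if it stays soluble. A free light chain can give bluer AEDANS emission than a bound one, so establish what each step means before choosing.

1. Most importantly, take unheated spectra of every labelled variant, both alone and on the head. The direction has little evidence behind it, and a mutation could change it. A bluer free form makes release a candidate, whereas identical spectra mean release alone is insufficient.
2. Heat each chain by itself. The absence of a step suggests that the event needs the complex.
3. Scan all complexes at 1°C/min, since irreversible melting depends on heating rate. Normalize I450/I535 and find each halfway temperature.
4. Repeat with an equal mass of αB-crystallin, following turbidity too. If clouding is delayed while the step stays put, aggregation is an unlikely cause.
5. Compare the midpoints with calorimetry at the same rate.

If these agree, your ranking describes probable release accompanying regulatory-domain melting. To select for aggregation, rank by light scattering instead.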